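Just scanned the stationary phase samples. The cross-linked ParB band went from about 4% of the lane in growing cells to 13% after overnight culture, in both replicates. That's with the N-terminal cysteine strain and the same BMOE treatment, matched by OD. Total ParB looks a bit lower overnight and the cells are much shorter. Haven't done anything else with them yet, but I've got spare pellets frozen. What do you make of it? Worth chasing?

Yes, it's worth a round of controls. A threefold rise in both replicates is probably a real difference in cross-linking, though it doesn't show that more clamps are loaded. The N-terminal cysteine reports gate closure. In growing B. subtilis, much of the ParB on the chromosome seems to be open, so a low figure like your 4% is normal, and slowing CTP hydrolysis lets closed clamps build up both on and off DNA. If yours behaves similarly, my first guess is slower reopening overnight. The slight drop in total protein wouldn't explain it all.

There are three other explanations I'd check:

- BMOE may work differently in stationary cells, since permeability and competing thiols change, and matching OD doesn't correct for that. Run a constitutive C-terminal cysteine dimer in both phases at about 0.3, 1 and 3 times your usual dose. If it rises similarly, suspect the chemistry.

- The band may be something else, such as a disulfide dimer or a cross-reacting stationary phase protein. Include no-BMOE and cysteine-free controls, and use fresh reducing agent in the sample buffer.

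- The blot may be exaggerating the change. Run a twofold dilution series and calculate dimer over dimer plus monomer, making sure that the monomer isn't saturated.

Use the frozen pellets for the dilution series and for total ParB against a total protein stain. If they were cross-linked and quenched before freezing, they can also confirm the 13%. If not, don't use them to measure closure, because thawed cells won't preserve their nucleotide pools.

The most informative new experiment is to take fresh cultures through exponential growth, entry into stationary phase and overnight, with and without parS, in three replicates. Keep the time from harvest to BMOE short and identical, and add a sample 30 to 60 minutes after dilution into fresh medium to see whether the effect reverses.

If the rise needs parS and the C-terminal control stays flat, you have a parS-dependent change in closure. If it persists without parS, you may be seeing closure off the DNA, and I'd look next at CTP levels. Either way, to learn whether chromosome association changes, use ChIP-qPCR at parS and its flanks, normalised to input, since origin copy number falls overnight.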